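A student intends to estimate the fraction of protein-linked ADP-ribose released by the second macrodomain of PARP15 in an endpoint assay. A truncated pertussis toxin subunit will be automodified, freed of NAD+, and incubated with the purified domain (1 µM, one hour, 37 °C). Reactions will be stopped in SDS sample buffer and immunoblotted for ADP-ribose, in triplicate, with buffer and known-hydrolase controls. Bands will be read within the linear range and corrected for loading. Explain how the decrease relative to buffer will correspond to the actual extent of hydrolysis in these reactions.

At 1 µM, the macrodomain may be about as abundant as the modified sites, so a large loss of signal could come from very few turnovers per enzyme molecule. Could that much protein also make hydrolysis look greater than it is? For that to happen, it would have to remove signal without removing ADP-ribose, most obviously by binding the modification and hiding it from the antibody. SDS unfolds the domain and electrophoresis separates it from the substrate, so such masking will not survive to the blot. The concentration matters for claims about catalytic efficiency or activity in cells, but it does not distort a measurement of how much ADP-ribose was released in these tubes.

The decrease relative to buffer will therefore correspond directly to the fraction released, within the precision of the blot. With NAD+ removed, the toxin subunit cannot replace lost ADP-ribose. Any spontaneous loss during the hour at 37 °C also occurs in the buffer control, and reading loading-corrected bands within the linear range keeps signal approximately proportional to the modification remaining.

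For each replicate, the student should subtract background, divide the ADP-ribose signal by the substrate loading signal, and calculate:

Fraction released = 1 − (corrected signal with macrodomain ÷ corrected signal with buffer).

For example, a band at 40% of the buffer value means that about 60% of the protein-linked ADP-ribose was removed. A band equal to buffer means that there was no detectable hydrolysis, with loss of signal in the known-hydrolase control confirming that the assay can reveal removal. She should report the mean and spread of the triplicates as the fraction released by 1 µM domain in one hour at 37 °C.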